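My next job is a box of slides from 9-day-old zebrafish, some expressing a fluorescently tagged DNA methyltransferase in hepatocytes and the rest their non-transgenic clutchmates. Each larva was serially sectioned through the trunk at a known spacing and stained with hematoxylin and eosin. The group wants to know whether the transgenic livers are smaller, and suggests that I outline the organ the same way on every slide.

Could the affected livers be present but invisible to me? That is a risk with Cy3-streptavidin, whose biotin signal can disappear from transgenic hepatocytes alone. There I would trace transgenics by their fluorescence, after validating it against the stain at an age showing both.

These slides show tissue structure regardless of biotin content, so even poorly functioning liver remains visible. One procedure will serve both groups. I will outline the liver blind to genotype, multiply each larva's summed areas by the section spacing, and compare the volumes.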